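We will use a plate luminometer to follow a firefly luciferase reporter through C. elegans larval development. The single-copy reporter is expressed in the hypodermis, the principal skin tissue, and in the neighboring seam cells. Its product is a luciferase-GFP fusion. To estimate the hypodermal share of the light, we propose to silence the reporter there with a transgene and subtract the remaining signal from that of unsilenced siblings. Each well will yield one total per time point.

Subtraction will overstate the hypodermal share if the seam is also silenced, and well totals cannot reveal that error. Lines will therefore qualify by imaging.

We will express a GFP hairpin from hypodermis-only dpy-7syn1, avoiding native dpy-7 and its weak activity in dividing seam cells. The initial background will have normal RNA transport, because in C. elegans such a hairpin strongly silences hypodermal GFP with no visible effect on the multicopy seam reporter scm::GFP. Evidence on spread is inconsistent across laboratories and does not establish sparing of a single-copy reporter.

At each stage analyzed, we will image both tissues in red-marked carriers and non-carrier siblings at one unsaturated exposure. Lines retaining hypodermal signal will be replaced. Lines losing both signals will be retested in a sid-1 mutant, which lacks RNA import. Recovery confined to the seam will commit us to that background, whereas continued loss will prompt promoter verification or a lower dose.

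For lines whose seam reporter transcripts are undiminished by single-molecule fluorescence in situ hybridization, we will estimate the hypodermal share as 1 − (carrier light ÷ non-carrier light), using background-corrected values per worm.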